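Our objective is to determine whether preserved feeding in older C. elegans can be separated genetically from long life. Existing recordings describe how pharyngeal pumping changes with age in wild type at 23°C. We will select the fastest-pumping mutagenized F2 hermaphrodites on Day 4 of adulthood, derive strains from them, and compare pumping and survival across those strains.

The comparison can include only candidates that leave descendants, and self-sperm will be nearly exhausted at selection. Mating alone may forfeit offspring that an earlier FUdR pulse would make recoverable, so we will use both.

All F2 animals will receive 25 µM FUdR starting 48 hours after egg preparation. Exposure will end at 72 hours with a wash onto seeded, drug-free plates. Candidates will be chosen at 144 hours without azide and pooled with unmutagenized Day 1 males. The cycle will be repeated on their F2 until pumping clearly exceeds that of age-matched controls, when individual lines will be isolated.

Because the fertility benefit is not widely confirmed, a wild-type pilot will cover all four combinations of pulse and mating. We will record viable brood size and the fraction reproducing. The minimum number to collect will be the desired number of fertile parents divided by that fraction in the pulsed, mated group.

Lines that also outpump wild type when young, at a half-maximal food stimulus, will be excluded. Lifespan and self-reproductive span will then distinguish specific preservation from generally slower aging.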